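How can a strong response leave a measurement unmoved?

Kidney cells lacking the protein Rac1 overactivate a contraction regulator just before division. Extracts of a whole culture can nevertheless look normal, because most cells are at other stages and dilute the excess.

Seedlings moved onto the pigment inhibitor fluridone branch more along their existing root and less along root grown afterwards. Counting branches over the entire root sets gain against loss, and may show nothing. Both measurements pool unlike responses.

**Exercise.**

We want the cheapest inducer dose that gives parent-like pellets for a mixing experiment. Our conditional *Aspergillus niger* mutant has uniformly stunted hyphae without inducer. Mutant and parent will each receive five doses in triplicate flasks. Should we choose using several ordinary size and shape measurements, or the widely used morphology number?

**Solution.** Morphology number is pooled too, being roughly (solidity/aspect ratio)^1.5, so one ingredient can conceal another. Like the two root zones, these can conflict: a 10% fall in each leaves the score unchanged, and a useful dose could be rejected.

Partial rescue can do just this. Pellets become rounder, while patches of normal hyphae roughen their outlines and lower solidity. Use the individual measurements, which need no physical separation of the sample. Plot each against dose, and choose the lowest dose acceptably close to the matched parent in diameter, aspect ratio and percentage of fungal area in pellets. Inspect the edges before counting reduced solidity against any dose.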